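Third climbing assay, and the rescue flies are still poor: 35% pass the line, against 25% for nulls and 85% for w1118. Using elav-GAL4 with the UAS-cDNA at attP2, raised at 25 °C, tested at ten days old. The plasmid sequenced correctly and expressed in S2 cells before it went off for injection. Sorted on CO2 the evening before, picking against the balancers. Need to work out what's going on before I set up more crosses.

My first check would be whether the rescue flies actually make the protein, since S2 expression only validates the plasmid. Blot heads alongside nulls and w1118, or use RT-qPCR if you have no antibody. I'd treat 35% versus 25% as no rescue for now.

1. If protein is absent or low, suspect the stocks or the cross. PCR single tested flies for GAL4, the insert and the null allele, and cross the driver to UAS-GFP. If it's the X-linked C155, sons only inherit it from their mothers. For weak expression, try two UAS copies or nSyb-GAL4.
2. If levels look reasonable, the gene may be needed outside neurons. Try da-GAL4, with Mef2-GAL4 for muscle and repo-GAL4 for glia.
3. The null chromosome may carry a second hit. Test it over a deficiency or an independent allele, and outcross if those flies climb much better.
4. If protein is far above normal, overexpression may itself impair climbing. Test driver plus UAS in a wild-type background, and drop to 18 to 22 °C if they're poor too.

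Overnight recovery from CO2 is unlikely to explain this much, though 48 hours is safer. If everything checks out, revisit the isoform you cloned and try a genomic rescue or duplication, which supplies native splicing and levels. Start collecting virgins while the blot runs.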